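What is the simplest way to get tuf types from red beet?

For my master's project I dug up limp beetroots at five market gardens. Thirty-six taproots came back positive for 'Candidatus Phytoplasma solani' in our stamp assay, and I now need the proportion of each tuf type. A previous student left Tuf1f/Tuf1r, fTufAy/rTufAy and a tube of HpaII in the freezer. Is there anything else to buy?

Yes, get fusAF1, fusAF2, tufBR1 and TaiI. Your freezer primers may miss around half of infected sugar beets and could do worse in red beet, although evidence there is sparse.

Use them for an initial nested run, and pick out every root without a convincing 940 bp product. Go back to those DNA extracts with fusAF1/tufBR1, then use that product as the template for fusAF2/tufBR1. This semi-nested route can rescue the great majority, so it comes before troubleshooting the first assay. If you have no cycling programme, optimise annealing on a known positive.

Your enzyme also needs a partner, because HpaII will not reveal tuf-d and your tuf-b share could be badly inflated. Incubate one portion of each product with HpaII at 37°C and another with TaiI at 65°C. Compare them on 8% polyacrylamide with known tuf-a, tuf-b and tuf-d amplified using identical primers, and sequence representatives.

In your thesis, give each system's yield, which shows how much the switch helped, and include unresolved roots as partial genotypes.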